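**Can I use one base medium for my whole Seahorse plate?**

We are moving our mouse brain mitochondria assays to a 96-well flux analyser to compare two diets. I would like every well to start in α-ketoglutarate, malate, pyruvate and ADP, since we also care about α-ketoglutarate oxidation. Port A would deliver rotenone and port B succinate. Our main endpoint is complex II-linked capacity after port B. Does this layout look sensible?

**Best answer:** Use two media, and take your main endpoint from wells containing glutamate and no α-ketoglutarate.

An injection washes nothing out, so the starting substrates are still active when succinate arrives. With brain mitochondria, α-ketoglutarate can cost you some 40% or more of the succinate rate despite rotenone, and could hide a diet effect of around 20%. The suspected cause is oxaloacetate, a complex II inhibitor that transamination removes when glutamate is plentiful and tends to form when α-ketoglutarate is. Extra replicate wells would all share that bias.

Load the main wells with 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate. Inject rotenone to about 1.5 µM, succinate to 10 mM, and finally atractyloside for the non-phosphorylating rate. Titrate the doses on your plates.

Put α-ketoglutarate in place of glutamate in neighbouring wells from the same animal. The size of the effect rests on little evidence, so calculate your own as 1 − (succinate rate in α-ketoglutarate wells / succinate rate in glutamate wells). Do this for each diet, since one conversion factor may not fit both.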